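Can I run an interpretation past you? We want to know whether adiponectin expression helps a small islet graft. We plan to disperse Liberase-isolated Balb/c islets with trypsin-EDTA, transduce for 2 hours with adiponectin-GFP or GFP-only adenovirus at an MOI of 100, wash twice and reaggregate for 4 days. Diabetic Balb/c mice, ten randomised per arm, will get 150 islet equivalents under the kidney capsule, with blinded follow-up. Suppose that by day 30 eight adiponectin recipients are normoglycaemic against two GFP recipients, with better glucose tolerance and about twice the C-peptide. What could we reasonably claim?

Let's write down what the arms share. Both undergo the same isolation, dispersal, viral dose and reaggregation, and both provide the same marginal graft to randomised syngeneic recipients. The intended difference is adiponectin, and cure rate, glucose tolerance and C-peptide all favour it.

We should ask whether the virus is distorting this. An MOI of 100 on dispersed cells can stress them and reduce secretion, but that burden falls on both arms. To create our result, the GFP preparation would have to be substantially more toxic, enough to halve insulin output. That could happen with badly mismatched particle doses or GFP expression, but nothing here suggests it, and two cures in ten is unsurprising for only 150 islet equivalents. Viability and glucose-stimulated secretion in spare aggregates would check it cheaply. Shared viral stress only limits the scope, since some of the benefit might be protection against that stress.

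We might also wonder whether adiponectin simply makes the recipients more insulin-sensitive. Such a small graft is unlikely to add much to the abundant adiponectin already circulating. Moreover, sensitisation alone would tend to lower insulin demand, whereas we see twice the C-peptide with better glucose control. Recovery of the native pancreas should be balanced by randomisation, and relapse after removing the graft-bearing kidney would confirm the insulin's source.

So we can reasonably claim that adiponectin expression improves the function of a marginal, reaggregated syngeneic islet graft through day 30, compared with GFP-transduced grafts. Eight of ten against two of ten gives a two-sided Fisher's p of about 0.02, with supporting metabolic measurements, although the effect size remains imprecise. We can't yet say whether the benefit comes from survival, vascularisation or secretion per cell, or whether it persists, applies to allografts or exceeds the performance of untouched islets. Graft histology and insulin content would be our next step.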